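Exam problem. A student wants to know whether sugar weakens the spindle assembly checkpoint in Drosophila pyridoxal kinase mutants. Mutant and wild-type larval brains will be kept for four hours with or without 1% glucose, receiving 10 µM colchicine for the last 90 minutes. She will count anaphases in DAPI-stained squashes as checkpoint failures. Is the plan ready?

Answer. The test reads a response to a challenge without verifying that the challenge took effect. If one group resists the challenge itself, it will seem to have lost the response.

Here the challenge is spindle removal. Around 40% of mitotic cells in glucose-exposed mutants retain spindles under this treatment, whereas the other groups do not. A cell with a working spindle can satisfy a normal checkpoint and enter anaphase, so she could report a defect that isn't there.

She should add tubulin staining and judge the checkpoint only in cells without spindles. Including 1.7 mM tyrosine in every dish from the outset roughly halves resistance, but cannot replace that staining. Tyrosine leaves chromosome breakage detectably unchanged, though its effect on the checkpoint needs its own control. Pyridoxal phosphate is unsuitable as an arrest aid, because it reverses the deficiency under study and suppresses its chromosome damage.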